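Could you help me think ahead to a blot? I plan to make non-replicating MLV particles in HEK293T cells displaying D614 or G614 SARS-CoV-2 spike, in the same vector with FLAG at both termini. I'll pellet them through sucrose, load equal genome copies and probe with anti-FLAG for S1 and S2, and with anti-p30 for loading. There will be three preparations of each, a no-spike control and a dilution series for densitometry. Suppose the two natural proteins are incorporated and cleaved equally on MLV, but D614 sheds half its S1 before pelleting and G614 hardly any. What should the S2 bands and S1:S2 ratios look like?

S2 is anchored in the membrane and stays with the particle when S1 is shed, while free S1 remains largely above the sucrose. Each subunit carries one FLAG, so S2 reports cleaved spike incorporated and S1 reports how much of it remains intact.

The tags could make these proteins behave differently from the natural ones. A C-terminal FLAG can mask the tail's retrieval signal and alter incorporation, but both variants have the same tail. To erase or mimic a twofold difference, a tag would have to affect one variant substantially more than the other. Neither tag adjoins residue 614, so that is unlikely.

S1 and S2 may also transfer differently and present FLAG differently to the antibody. This could shift the raw ratio well away from one, but the same factor applies to both variants and cancels when their ratios are compared within the linear range of the dilution series.

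The S2 bands should therefore be about equal relative to p30, with D614 showing roughly half as much S1. The D614 S1:S2 ratio should be about half the G614 ratio, or 0.5 when G614 is set to 1. Any uncleaved spike band should be similar in both, and the no-spike control should show p30 without spike bands.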